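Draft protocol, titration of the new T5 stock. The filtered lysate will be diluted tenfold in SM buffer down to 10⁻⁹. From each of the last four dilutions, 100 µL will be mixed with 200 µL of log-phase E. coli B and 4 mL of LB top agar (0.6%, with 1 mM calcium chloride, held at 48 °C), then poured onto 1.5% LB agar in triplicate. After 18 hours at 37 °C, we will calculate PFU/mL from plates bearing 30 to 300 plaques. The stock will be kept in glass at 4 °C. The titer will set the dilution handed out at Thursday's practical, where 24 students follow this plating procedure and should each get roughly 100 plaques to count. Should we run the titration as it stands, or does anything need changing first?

A T5 particle in this procedure first sits in SM buffer, whose salt and magnesium keep it stable through dilution. It then meets growing E. coli B, a classic host that carries its FhuA receptor. Some laboratory derivatives are deliberately made resistant through loss of FhuA, but nothing here suggests that one is being used. After attachment, T5 needs calcium for efficient infection, and the top agar supplies it at 1 mM. Some will diffuse into the bottom layer, but calcium-supplemented top agar over LB is an ordinary working arrangement. The absence of a separate adsorption period is also harmless, since attachment continues in the soft agar while the lawn is young.

Brief contact with agar at 48 °C should harm neither phage or host appreciably, as the mixture cools on pouring. The 0.6% overlay allows enough diffusion for visible plaques, and 18 hours at 37 °C is a normal incubation, with about 100 plaques comfortably countable on a standard plate. Filtered lysate in glass at 4 °C should hold its titer over the days before the practical.

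The remaining question is whether the dilutions could miss the countable range. Plating 100 µL of the 10⁻⁶ through 10⁻⁹ dilutions covers stocks from 3 × 10⁸ to 3 × 10¹² PFU/mL, which spans typical T5 lysates. Any modest shortfall in plating efficiency will apply equally to the students, because they follow the same procedure, so this titer is the appropriate predictor of their counts.

The titration should be run as it stands, with high confidence that it will serve. The titer is the mean plaque count divided by 0.1 mL and by the dilution plated, and the class suspension should be made to 1,000 PFU/mL in SM so that each 100 µL gives roughly 100 plaques.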